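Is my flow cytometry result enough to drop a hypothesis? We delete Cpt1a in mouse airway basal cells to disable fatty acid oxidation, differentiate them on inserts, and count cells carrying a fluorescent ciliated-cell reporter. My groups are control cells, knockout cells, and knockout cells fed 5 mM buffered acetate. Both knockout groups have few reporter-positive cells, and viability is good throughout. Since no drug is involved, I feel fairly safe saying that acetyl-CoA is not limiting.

**Best answer:** You still need control cells fed acetate. Buffered acetate or citrate at 5 mM can suppress airway differentiation, and using a knockout and a cytometer does nothing to prevent that. Feedback on fat oxidation is only a proposed mechanism, so you cannot assume your knockout escapes it. Neither good viability nor a rise in acetyl-CoA would settle the matter.

Repeat with all four groups in three or more independent cultures at equal pH and sodium. If acetate drags control cells down to the knockout level, your experiment had no room to show recovery. Lower the concentration until controls ciliate normally, retry the rescue, and leave metabolite assays until then. A useful dose may not exist.

Also try to produce the defect in cells with intact Cpt1a by blocking SLC25A1 or ATP citrate lyase, which supply cytosolic acetyl-CoA. This can lower ciliation, but the literature is mixed, so test it with your reporter. Believe an unchanged count only after trying knockdown or BMS-303141 and seeing histone acetylation drop, because ACSS2 can keep the pool filled from acetate.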